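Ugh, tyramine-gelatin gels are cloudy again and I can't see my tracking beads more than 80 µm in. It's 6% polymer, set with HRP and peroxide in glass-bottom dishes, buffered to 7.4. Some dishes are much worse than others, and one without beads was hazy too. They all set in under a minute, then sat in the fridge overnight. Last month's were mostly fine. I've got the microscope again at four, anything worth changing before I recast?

I'd cut the HRP and skip the fridge. Setting in under a minute probably locks in uneven mixing, which would explain the variation between dishes. Cold storage may add haze, and bubbles or poorly dissolved polymer are the other candidates.

First, warm a bad dish to 37 °C for 20 to 30 minutes and wipe any condensation off the glass. If it clears, cold was the problem and you may not need to recast. Otherwise, look in brightfield, where streaks or patches suggest mixing and dark-rimmed circles are bubbles. Check the warm polymer stock too. If that's hazy, dissolve it longer at 40 to 50 °C and spin it down, which also removes bubbles.

For the recast, try small drops with half and a quarter of your usual HRP, aiming for a three to five minute set. Keep the peroxide concentration the same, since it largely determines stiffness. Mix the HRP and beads thoroughly into the polymer at 37 °C, then add freshly diluted peroxide, pipette ten times without drawing air, and cast one dish at a time. Cure for 30 minutes in a humid box at 37 °C.

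If the test drops are still cloudy, use last month's polymer lot if it differs, or drop to 4% if a softer gel is acceptable.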